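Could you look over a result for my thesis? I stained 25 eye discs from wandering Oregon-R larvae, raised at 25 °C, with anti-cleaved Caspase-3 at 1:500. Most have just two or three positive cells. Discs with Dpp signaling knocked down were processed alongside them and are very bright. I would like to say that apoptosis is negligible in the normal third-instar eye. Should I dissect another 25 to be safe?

Your bright control contains induced death, whereas your claim concerns normal death. This antibody can detect the first and largely miss the second, and doubling the sample will not change that.

Use the next dissection to compare markers. Give half the sibling discs anti-cleaved Dcp-1 (Cell Signaling, Asp216, 1:200) and half Caspase-3, separately, as both come from rabbit. Include phalloidin, take confocal stacks and look immediately anterior to the furrow for a band of labeled progenitors. I cannot promise one. The evidence is narrow, and normal discs are almost Dcp-1-negative in some labs for reasons nobody knows, so check your Oregon-R.

Outline the anterior eye field on maximum projections and calculate the positive fraction of its pixels, without changing settings or threshold between discs. If you find signal, confirm that it nearly disappears with *optix*-GAL4 knockdown of *reaper*, *hid* and *grim*.

For now, write that Caspase-3 labeled few cells but may underdetect apoptosis. If Dcp-1 is also blank, say that neither marker detected much, leaving open whether cells die unseen.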